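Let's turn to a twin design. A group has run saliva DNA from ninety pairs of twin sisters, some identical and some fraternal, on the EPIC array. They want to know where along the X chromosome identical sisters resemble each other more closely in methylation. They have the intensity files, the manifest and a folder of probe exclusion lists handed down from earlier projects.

EPIC reads methylation by letting a short probe pair with bisulfite-converted DNA and adding a labelled base. An inherited variant at that spot can alter the signal, and identical twins will share the artifact. That is why we exclude polymorphic probes.

But a list protects only the chromosomes it covers. On the older 450K, the Chen 2013 polymorphic list has nothing on X or Y, while the accompanying cross-reactive list includes both. Carry that folder over to EPIC and you will remove plenty of probes, yet do nothing about X variants. You cannot work out X losses from the overall percentage.

So what do you do? Take one list at a time, attach chromosomes from the EPIC manifest, and count each probe once. If X comes up empty, coverage is missing. Choose a recent annotation built for your EPIC version, and count that too. On the 450K, variants above 1% frequency cost roughly 150–180 X probes, but EPIC needs its own tally. Publish that tally with the reference version and threshold.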